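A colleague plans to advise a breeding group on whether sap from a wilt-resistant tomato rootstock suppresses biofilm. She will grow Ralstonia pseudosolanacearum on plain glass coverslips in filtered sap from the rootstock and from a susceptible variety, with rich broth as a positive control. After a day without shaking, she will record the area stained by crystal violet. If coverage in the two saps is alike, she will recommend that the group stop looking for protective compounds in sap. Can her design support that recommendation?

It cannot yet, because both saps could give nearly empty coverslips. Ralstonia that builds thick biofilm in broth can form only microcolonies in tomato sap on bare glass. With little biofilm in the susceptible sap, she would have little chance of seeing suppression, and a strong broth control would not rescue the comparison.

She should first measure growth and biofilm in susceptible sap and broth on bare glass. If sap biofilm is sparse, she should compare bare glass with glass coated in carboxymethyl cellulose (CMC)–dopamine. Coating raises coverage in tomato sap about sixfold, although that is known for one strain and needs checking with hers. Preparation takes about a week.

1. Dissolve sodium CMC at 10 mg/mL in 0.1 M MES, pH 5.5, and add one-third volume of ethanol.
2. Activate for 15 minutes with one molar equivalent of DMTMM. Add 0.7 equivalents of dopamine hydrochloride and stir for a day at room temperature in darkness.
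3. Dialyze for two days against 1% NaCl and three against water. Freeze-dry, store at −20°C, and check bound dopamine at 280 nm.
4. Redissolve at 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, and coat coverslips overnight at 37°C. Rinse three times with water and confirm the layer with Calcofluor White.
5. Inoculate at OD600 0.1 and incubate for 24 hours at 28°C, alongside cell-free blanks for every surface and liquid.
6. Remove the liquid, stain for 25 minutes with 1% crystal violet, and wash three times. Measure at least ten fields per condition and subtract the matching blank, since dye held by the coating would exaggerate its benefit.

If bare glass already gives ample biofilm in susceptible sap, she can proceed as planned. Otherwise, she should compare the saps on coated glass, provided it raises corrected coverage. If it doesn't, she should examine nutrients, time and flow, and withhold the recommendation meanwhile.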